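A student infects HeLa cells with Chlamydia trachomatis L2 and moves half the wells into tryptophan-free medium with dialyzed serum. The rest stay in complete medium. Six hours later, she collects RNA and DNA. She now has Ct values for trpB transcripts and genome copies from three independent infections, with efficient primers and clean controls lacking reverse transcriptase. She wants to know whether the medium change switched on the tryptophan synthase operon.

The usual approach is to withdraw tryptophan and measure trpRBA, which falls short when validating an absence of polarity, the loss of downstream transcript. Withdrawal can induce trpRBA about 100-fold without polarizing ytgCR, so that question requires indolmycin or interferon-gamma and a positive polarity control.

This student, however, is asking about induction itself, for which withdrawal is adequate. She should proceed as usual. For each sample, calculate ΔCt = Ct(trpB cDNA) − Ct(genomic DNA), keeping input fractions consistent. Report induction as 2^(ΔCt complete − ΔCt withdrawn), with its spread across infections.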